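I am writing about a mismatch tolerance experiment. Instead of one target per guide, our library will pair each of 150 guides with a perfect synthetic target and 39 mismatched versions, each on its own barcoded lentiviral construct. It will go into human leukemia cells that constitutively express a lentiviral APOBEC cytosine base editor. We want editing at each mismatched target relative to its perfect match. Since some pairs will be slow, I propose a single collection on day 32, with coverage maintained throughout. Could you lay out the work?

The main change I would make is to replace day 32 with pooled harvests from about days 10–17. In these cells, average editing of integrated targets falls and replicates agree less from about three weeks after infection, even with coverage maintained. Your library is arranged differently, but it uses the same kind of cells, editor and readout. The edited fraction depends on which cells multiply as well as on new editing, so waiting for slow pairs carries you into the least reproducible period. Dividing one noisy measurement by another will not restore the precision.

Here is the plan.

1. Infect two cultures separately, and passage both above their starting coverage. Count coverage over all 6,000 constructs.
2. Freeze pellets every three or four days, with days 10, 14 and 17 among them.
3. Sequence the cassettes and assign reads by barcode, so that a designed mismatch is never mistaken for an edit.
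4. For each day, calculate mean editing and the correlation between replicates at target positions 4–8. Also correlate the days with one another. Expect close agreement across days 10–17, and exclude later harvests where editing or agreement falls, however many reads they offer.
5. Remove any construct with fewer than 100 reads in any retained sample.
6. Within each culture, add up each construct's edited reads over the stable days, and likewise its total reads. Keep the 40 targets of each guide separate.
7. Recheck agreement between the two pooled cultures, then add their counts. You have two replicates, since successive pellets from one culture share a history.
8. Divide edited by total reads for every construct. For guides with measurable editing at the perfect target, divide each mismatched target's fraction by the perfect target's fraction.

Book collections for days 10, 14 and 17, and calculate both halves of every ratio from that pooled window.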